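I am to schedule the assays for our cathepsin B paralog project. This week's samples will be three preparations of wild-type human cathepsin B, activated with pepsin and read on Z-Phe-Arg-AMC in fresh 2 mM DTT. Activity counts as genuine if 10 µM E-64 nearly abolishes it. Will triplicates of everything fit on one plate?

Oxidation of the active-site cysteine is the obvious worry, but fresh DTT covers that.

I am making inhibition a condition for believing in catalysis, and an added condition can exclude real positives. Screens against the parasite Theileria miss active drugs when they also require the host cell to stop growing.

For that to happen here, cleavage and inhibitor binding would have to come apart. They can in a paralog with its cysteine restored, which may be active yet resist E-64, escape probe labeling and rapidly digest itself. My samples, however, are ordinary cathepsin B, which E-64 reliably blocks.

The usual criterion stands. Three preparations, with inhibitor or vehicle, in triplicate, need eighteen wells, plus six blanks. I will use one plate, preincubate for fifteen minutes, and compare initial slopes.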